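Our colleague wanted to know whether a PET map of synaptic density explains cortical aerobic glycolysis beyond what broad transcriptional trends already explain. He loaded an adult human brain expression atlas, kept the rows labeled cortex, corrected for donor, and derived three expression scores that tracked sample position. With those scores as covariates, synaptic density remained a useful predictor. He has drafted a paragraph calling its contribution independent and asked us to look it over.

The cortex filter comes before the scores are derived, and that order may have weakened his covariates. Expression differs little across cortex compared with the differences among brain structures. Those larger contrasts can reveal spatial axes that explain cortical glycolysis better. Whatever his scores missed could now be credited to synaptic density.

He should restore the subcortical, brainstem and cerebellar rows and redo donor correction on the pooled data. Next he should fit partial least squares from centered expression X to standardized (|x|, y, z), selecting components by cross-validation. The final fit gives scores T = XR, where R holds the rotations. The filter belongs here, just before surface interpolation and parcel averaging. He can then regress glycolysis on the scores jointly and ask how much synaptic density adds, using spin tests and a baseline of coordinates alone.

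Whole-brain fitting has limited evidence behind it, so his original version should remain as a control, with a bootstrap interval for the R² difference. The claim of independence should wait until it survives both sets of covariates.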